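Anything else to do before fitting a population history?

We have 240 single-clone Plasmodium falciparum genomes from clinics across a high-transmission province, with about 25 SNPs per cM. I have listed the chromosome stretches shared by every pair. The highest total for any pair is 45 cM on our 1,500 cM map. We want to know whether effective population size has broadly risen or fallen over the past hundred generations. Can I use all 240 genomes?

Shared segments carry information about time because those inherited from an ancestor g generations ago average 50/g cM. IBDNe uses their lengths to reconstruct population size. Immediate relatives can disturb that fit: their segments, younger than 1.5 generations, can contribute to a false dip around 20 generations ago, even when accurately called.

That requires immediate relatives in the sample. Your closest pair shares 45/1,500, or 3% of the genome. Siblings often share a quarter to half, and clones share nearly everything. You have no such pairs, so use all 240 genomes and run the ordinary analysis.

1. Call identity-by-descent segments with hmmIBD, if you have not already. It suits phased haploid genomes, and at your marker density other callers can miss short segments, causing oscillations and inflated older estimates.

2. Keep segments of about 2 cM and longer. A 4 cM minimum would discard information about the older part of your time window, widening its intervals or biasing it downward.

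3. Run IBDNe on those segments with your genetic map. Skip pruning for relatedness, since dropping your top pairs would remove legitimate distant sharing and could inflate recent estimates.

4. Simulate a smooth history with your sample size, recombination rate and marker density. Fit both the true and the called segments to see how much distortion comes from calling and how much from the fit itself. Experience with this workflow varies between labs and it may not hold everywhere, so check that it recovers the history you put in.

5. Report the broad rise or fall with its confidence intervals. Dating a particular bottleneck would need independent evidence, as it always does, but the overall direction is a reasonable thing to ask of these data.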